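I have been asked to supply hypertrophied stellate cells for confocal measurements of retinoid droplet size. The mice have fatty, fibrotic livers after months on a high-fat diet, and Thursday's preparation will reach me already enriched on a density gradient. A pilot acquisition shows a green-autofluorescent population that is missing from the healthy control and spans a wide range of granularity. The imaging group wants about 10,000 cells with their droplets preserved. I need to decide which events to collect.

The usual choice would be the most granular green events, since droplets scatter light. But those mostly leave the sorter opaque, with fluorescence throughout the cytoplasm and no distinct droplets to measure. They are still green, so a purity rerun would not warn me.

I need an upper limit on side scatter. After excluding debris and doublets, I'll plot logarithmic green fluorescence against linear side scatter, because a logarithmic scatter axis squeezes the bands together. I'll take scatter from the 561 nm laser if available, to keep out droplet fluorescence excited at 488 nm. The green threshold goes above both the healthy control and the dim cells.

The boundary is not well established across diets or sorters, so I'll test-sort medium and high bands and inspect 100–200 cells from each by phase contrast and fluorescence. The limit belongs where opaque cells take over, and I'll collect the medium band beneath it.

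Even there, only about half will be intact. That means 20,000–30,000 events before handling losses, and imaging visibly intact cells on Thursday itself.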